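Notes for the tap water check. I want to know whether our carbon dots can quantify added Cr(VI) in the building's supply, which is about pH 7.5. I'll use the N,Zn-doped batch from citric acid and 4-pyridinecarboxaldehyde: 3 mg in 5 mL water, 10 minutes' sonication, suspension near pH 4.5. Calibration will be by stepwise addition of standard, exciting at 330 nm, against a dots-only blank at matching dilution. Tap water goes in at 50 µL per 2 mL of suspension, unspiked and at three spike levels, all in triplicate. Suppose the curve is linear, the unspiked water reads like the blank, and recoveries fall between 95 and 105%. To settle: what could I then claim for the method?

The dots report Cr(VI) through loss of fluorescence. Cr(VI) absorbs around the 330 nm excitation wavelength, so it screens the exciting light, and it may also quench at the dot surface. The fall in signal relative to the blank is converted to concentration using the standards, which works provided the sample does not otherwise change the dots' brightness.

Surface carboxyl and pyridyl groups can change protonation near pH 4.5, so could pH 7.5 water alter the signal by itself? The aliquot is diluted 41-fold. Assuming a typical alkalinity of 1 to 4 mM, it adds roughly 0.025 to 0.1 mM base to a 0.6 mg/mL suspension whose own surface groups provide some buffering, so the shift should be small. More decisively, the unspiked sample brings the same alkalinity as the spiked ones. If that mattered, it would read differently from the blank, and a changed sensitivity to chromium would show up in the recoveries. With the supposed results, neither happens, so there is no reason to add a buffer.

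I could then claim that the method quantifies added Cr(VI) in this building's tap water over the spiked range, with 95 to 105% recovery and no appreciable matrix interference at 50 µL per 2 mL. Calibration with ordinary standards is adequate for these samples. The unspiked water contains no Cr(VI) detectable by this method.

The write-up will give the calibration equation and linear range, the mean recovery and relative standard deviation at each spike level, and a detection limit calculated as three times the blank's standard deviation divided by the slope. Cuvette concentrations, including that limit, will be multiplied by 41 to express them as concentrations in the original tap water.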